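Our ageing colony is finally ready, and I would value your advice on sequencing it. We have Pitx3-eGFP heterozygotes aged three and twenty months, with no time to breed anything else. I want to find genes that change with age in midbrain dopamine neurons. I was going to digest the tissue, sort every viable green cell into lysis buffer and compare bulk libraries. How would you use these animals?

I would switch to index-sorted single cells and reserve brains at both ages for histology. Your reporter includes Dat-low neurons, about half of which lack dopamine machinery. Although they are only around a tenth of labelled cells in place, they can dominate an adult sort. If recovery changes with age, bulk libraries will present that shift as gene regulation.

1. Define your target as Dat-high dopamine neurons, acknowledging that this leaves out Th-positive, Dat-low subtypes.

2. Score GFP, TH and Slc6a3 across the reserved midbrains, taking care to include medial regions.

3. Sequence live, nucleated GFP-positive singlets and identify clusters co-expressing Th, Slc18a2 and Slc6a3.

4. Add up those clusters' counts within each mouse and test age on these totals. Analyse Dat-low clusters apart.

5. At each age, compare every group's sorted share s with its tissue share t using [s/(1−s)]/[t/(1−t)]. Values above one indicate over-recovery. The bias is too thinly documented to borrow a correction.

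Base any claim about neuron loss on the sections.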